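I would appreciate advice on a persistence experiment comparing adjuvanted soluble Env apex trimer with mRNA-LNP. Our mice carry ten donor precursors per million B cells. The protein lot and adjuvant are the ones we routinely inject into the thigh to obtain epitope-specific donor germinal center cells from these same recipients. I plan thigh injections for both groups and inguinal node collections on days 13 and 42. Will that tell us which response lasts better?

Giving both formats intramuscularly is the standard design, and it misleads when a protein primes poorly from muscle, as apex trimer in Sigma adjuvant can. Testing priming then calls for intraperitoneal dosing and spleens. Your preparation already recruits these rare cells from the thigh, so that concern does not apply.

Proceed as planned. Immunize a day after transfer, collect inguinal nodes on both dates, and express donor cells as a percentage of germinal center B cells. Verify binding with antigen and epitope-knockout probes, then compare how well each response is maintained.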